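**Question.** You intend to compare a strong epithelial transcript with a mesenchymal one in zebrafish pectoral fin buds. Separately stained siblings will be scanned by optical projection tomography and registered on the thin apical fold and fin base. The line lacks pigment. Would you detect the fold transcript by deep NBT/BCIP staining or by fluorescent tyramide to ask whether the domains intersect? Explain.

**Model answer.** Melanin could obstruct imaging, but these fish have none. The real difficulty is inferring shared territory between tissues in direct contact. When a method cannot keep compartments apart, it overstates what each contains. Whole-ant extracts, for instance, let gut bacteria be recorded as inhabitants of the body surface.

Here fold signal could be recorded as mesenchymal. In limb buds, dark precipitate masks the landmark ridge's autofluorescence, and its signal spreads into underlying tissue instead of shifting outward. The probable causes are uncertain landmarks and limited resolution. A spurious intersection is therefore a reasonable suspicion in fins.

I would choose tyramide, with a peroxidase-linked antibody and no glutaraldehyde. It should lessen the overlap, without making warped data trustworthy for adjacent layers. I would also map known fold-only and mesenchyme-only markers to reveal the error, and accept an intersection only after double labelling within one fin.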